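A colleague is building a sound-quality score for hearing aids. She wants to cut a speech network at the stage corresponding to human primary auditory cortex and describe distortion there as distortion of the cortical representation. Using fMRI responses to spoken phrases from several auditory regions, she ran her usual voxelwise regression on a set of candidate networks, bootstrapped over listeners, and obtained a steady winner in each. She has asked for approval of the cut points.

Repeat the assignments with representational similarity analysis before cutting anything. It picks the layer whose pairwise phrase dissimilarities best rank-correlate with the region's, without regression's freedom to reweight units. It may choose another layer just as steadily, which her bootstrap could never reveal. Correlate the two metrics' relative depths across network-region pairs, and compare that with each metric's agreement between listener halves. Much lower agreement between metrics means the cut depends on the analysis. Approve cuts where both agree. Elsewhere, build the score at both depths and keep only the hearing-aid conclusions that hold at each.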